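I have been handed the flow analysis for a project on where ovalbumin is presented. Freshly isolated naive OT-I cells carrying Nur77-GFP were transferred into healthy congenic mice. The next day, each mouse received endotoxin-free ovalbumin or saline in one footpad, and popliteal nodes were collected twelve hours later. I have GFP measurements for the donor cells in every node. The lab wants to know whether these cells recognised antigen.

Can I let GFP decide this? It can mislead when culture-expanded cells spend a week in a chronically infected host, where the signal may look alike with and without antigen. There I would rely on division-dye dilution against a parental-strain infection.

But these are naive cells in healthy mice, twelve hours after antigen. There is no culture carryover, no infection and little time for decay, and division will not have begun. I will gate on the congenic marker and compare GFP between the ovalbumin and saline groups as usual.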